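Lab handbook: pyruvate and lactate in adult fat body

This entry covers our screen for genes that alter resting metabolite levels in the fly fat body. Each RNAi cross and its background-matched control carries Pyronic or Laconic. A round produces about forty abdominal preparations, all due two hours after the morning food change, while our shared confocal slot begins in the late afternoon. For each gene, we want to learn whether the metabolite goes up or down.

The readings come from two fluorophores that exchange less energy when the sensor binds its metabolite. A high acceptor-to-donor ratio therefore means little metabolite. Keeping tissue alive until afternoon lets its metabolism drift, and may be unnecessary, because in fly brains genotype differences remain measurable after a short, cold fixation. Evidence is slim and confined to adult mushroom bodies, so step 1 is mandatory for fat body.

1. Validate the tissue. Put fresh Laconic preparations in 40 mM lactate or plain PBS, then follow steps 3 to 6. Lactate must lower the ratio, or a screen without hits would be meaningless. Judge replicate numbers from the shift and the variation between animals. Test Pyronic separately with pyruvate.
2. Run a biological reference. Ldh knockdown should increase the Laconic ratio and decrease the Pyronic ratio in mushroom body γ lobes, while sparing α lobes. This reflects their apparent use of Ldh to keep a resting lactate pool, and it checks our handling.
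3. Dissect in PBS at the scheduled hour. Keep the wait before fixation brief and equal, since living tissue goes on metabolizing.
4. Fix for 30 minutes in ice-cold 4% paraformaldehyde. This is the step that frees collection from the microscope schedule, possibly by holding the sensor's conformation. Time every sample so that processing cannot masquerade as genotype.
5. Rinse and use one mounting medium, because the medium can affect fluorescence. Slide lifetime is unknown, so anything kept overnight goes in the dark at 4°C alongside lactate controls.
6. Image the sensor's own fluorescence with excitation near 458 nm, since antibody staining would not report FRET. Unmix the background and calculate YFP/CFP.
7. Record one value per fly for each region. Cells from one animal are not independent, and merging regions can hide local changes.
8. Check hits with the other sensor in separate flies, where an opposite shift argues against a shared artifact. A sensor-expressing region with little of the target enzyme should stay unchanged.
9. Report direction only. Fixation may shrink the response by an unknown amount, and questions about rates require living tissue.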